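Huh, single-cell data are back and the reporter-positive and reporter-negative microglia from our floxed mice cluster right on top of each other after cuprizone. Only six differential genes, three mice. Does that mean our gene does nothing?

No, although a large transcriptional difference between the two populations looks unlikely. My first suspicion is that they don't really differ in genotype, because reporters and target alleles recombine independently. Sort both populations and measure loss of the floxed exon by genomic qPCR. Your single-cell counts can mislead here, since end-biased reads often miss the deleted exon.

If deletion tracks the reporter, the gene could act on neighbouring cells, affecting both populations alike, or three mice may be too few for a modest effect. Run pseudobulk analysis paired by mouse, check pathways, and compare reporter-positive frequencies with untreated animals, in case the affected cells died.

Next time, compare four to six knockouts with Cre-positive, unfloxed controls during both demyelination and recovery, including histology for myelin and debris clearance. If even undeleted microglia respond poorly, they might lack a signal from deleted neighbours, masking an intrinsic requirement. That's speculative in microglia, but you could test it with sparser deletion.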